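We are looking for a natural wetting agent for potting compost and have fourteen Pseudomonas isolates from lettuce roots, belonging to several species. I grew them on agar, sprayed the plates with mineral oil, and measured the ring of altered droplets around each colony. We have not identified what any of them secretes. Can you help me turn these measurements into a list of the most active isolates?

Add a measurement on the colonies themselves before you make that list. Different species may secrete different surfactants, and a wide ring partly reflects how easily a molecule travels. An excellent wetting agent that stays beside its colony could land near the bottom.

Grow three independent cultures of every isolate on paired plates for equal times. Spray one set and measure from colony edge to ring edge. From the other, scrape each colony into 500 µL of sterile water and vortex for 10 seconds. Match optical densities if colony sizes differ. Put 20 µL on flat Parafilm, photograph it after one minute, and measure its diameter alongside drops of water and 1% SDS. Relative spreading is (sample − water) / (SDS − water), and it requires no movement across agar.

Make two rankings, using drops for activity recoverable from the colony and rings for reach. How often they disagree is unknown, so plot one against the other for your collection. Retest any isolates that conflict, and report both values without averaging them.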